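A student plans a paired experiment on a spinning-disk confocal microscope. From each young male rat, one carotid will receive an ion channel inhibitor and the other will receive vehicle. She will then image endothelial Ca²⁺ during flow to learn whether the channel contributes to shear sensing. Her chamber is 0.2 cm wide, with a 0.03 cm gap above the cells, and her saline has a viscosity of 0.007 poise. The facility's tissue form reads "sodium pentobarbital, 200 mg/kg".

**1. Which entry on the form would catch a specialist's eye, and why?**

The pentobarbital has no brand name. Pentoject can nearly abolish flow-evoked Ca²⁺ signals, whereas Euthatal at the same dose preserves them. The suppression survives dissection, loading and washing. Pairing offers no protection because both carotids were exposed in the same animal. With both silent, an effective inhibitor would appear to do nothing.

**2. Would a good acetylcholine response show that the arteries are suitable?**

It would not, because most cells in a suppressed artery still respond to it. Flow is thought to trigger release of the endothelium's own acetylcholine, and supplying it from outside bypasses that release. She must show that the vehicle arteries respond to flow itself.

**3. How should she run the experiment?**

Above all, she should request rising CO₂ at the locally approved fill rate, with death confirmed by a neck-sparing method such as femoral exsanguination. She should record the method and all drugs given. If pentobarbital is unavoidable, she needs its brand, manufacturer, batch and excipients, and must first compare its flow responses with those after CO₂ in a few rats. Any new product needs the same check. The evidence is confined to one laboratory's rat carotids, and the reason brands differ is unproven.

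She should prepare fresh physiological saline with 5 mM glucose and 2 mM pyruvate, since peaks are about a quarter smaller without pyruvate.

Next she should set shear to 2–2.5 dyn/cm² using 6ηQ/(wh²), where η is viscosity in poise, Q is flow in cm³/s, and w and h are width and gap in cm. Here, 0.01 cm³/s, or 0.6 mL/min, gives about 2.3 dyn/cm². Without agonist, nearly all vehicle-treated cells should respond, and do so again 20 minutes later.

Finally, she should apply 100 nM acetylcholine separately and report the percentage responding to each stimulus. In vehicle arteries, failure of both suggests damage or poor loading. Failure of flow alone calls for checking perfusion and the euthanasia agent before interpreting any paired difference.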